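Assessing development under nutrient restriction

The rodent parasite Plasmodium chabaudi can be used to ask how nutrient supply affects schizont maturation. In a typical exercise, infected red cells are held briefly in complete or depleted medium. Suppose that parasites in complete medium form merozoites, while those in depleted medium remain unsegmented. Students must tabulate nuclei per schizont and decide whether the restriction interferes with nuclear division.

The table needs two columns, one for Giemsa nuclei and one for Hoechst foci. A fluorescent focus shows where DNA has gathered, but cannot reveal whether it has an envelope to itself. Malaria parasites partition their chromosomes inside the nucleus, so a cell that misses only its last division may have as few as half as many nuclei as foci.

Take Giemsa smears at two-hour intervals until after the controls mature. At one late sampling, also label cells with Hoechst 33342 for ten minutes at 37°C. Count 100 schizonts per stain and medium, and perform three independent experiments. Apply the same bins to both stains, choosing the highest from mature controls so that reaching it generally requires the final division. Thresholds from other species may not fit.

Now compare the media within each column. If foci remain numerous while Giemsa nuclei are few, and flow cytometry shows normal DNA content, the pattern suggests segregation without final division.

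The approach is unproven for nutrient restriction, and Giemsa may undercount tightly packed nuclei. Check that the stains agree in segmented controls, and verify the conclusion with an envelope marker.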